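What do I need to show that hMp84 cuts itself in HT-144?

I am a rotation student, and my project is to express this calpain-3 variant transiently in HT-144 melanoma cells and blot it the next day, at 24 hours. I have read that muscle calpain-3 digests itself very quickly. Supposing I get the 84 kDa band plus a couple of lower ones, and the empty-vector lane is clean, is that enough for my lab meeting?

Most people would compare against empty vector, as you propose, and call the extra bands autolysis. That comparison ties the bands to expression of your construct, but it does not show what cut the protein. In HT-144 cells, inactive hMp84 gives a fragment pattern similar to the wild type's. Other proteases probably make most of those fragments.

Change the catalytic cysteine to serine (C42S) in your own hMp84 plasmid and confirm it by sequencing. Transfect mutant, wild type and empty vector into HT-144 on the same day. At 24 hours, save the floating cells as a separate sample from the attached ones, because the wild type causes detachment. Run everything on one gel, check loading, and compare the bands near 84 and 60 kDa.

Expect comparable full-length protein, with fainter fragments in the mutant. That difference leaves room for some autolysis in this line, but a fragment present in the mutant does not need hMp84's active site to form. At lab meeting, show the lanes together and label the shared bands simply as hMp84 fragments.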